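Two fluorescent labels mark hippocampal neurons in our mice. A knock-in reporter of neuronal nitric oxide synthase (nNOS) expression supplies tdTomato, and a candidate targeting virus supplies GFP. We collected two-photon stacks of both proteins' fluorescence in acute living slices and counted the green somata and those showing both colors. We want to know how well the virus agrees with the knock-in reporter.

Adjusting this overlap upward for hidden nNOS would inflate it. In immunostained tissue, observed overlap equals true overlap multiplied by the fraction still detectable after fixation. Using 4% paraformaldehyde can shrink that fraction, probably by masking epitopes, which is why brief 1% fixation helps there.

These slices are alive, and both signals come directly from fluorescent proteins. Nothing is lost to fixation, so that factor equals one. Calculate 100 × two-color somata / all green somata for each mouse as usual, and report it as agreement with the knock-in reporter.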